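An input can seem unimportant when the experiment has a second source of it.

A bacterial mutant sensitive to manganese shortage can grow normally without manganese if the medium contains iron, possibly because many enzymes accept either metal. Manganese then has nothing to rescue until iron is omitted too.

Similarly, a drug that stops cells making a signalling lipid can look ineffective at selective doses, possibly because serum delivers that lipid anyway. In both cases, the supposedly deprived cells may be well supplied.

**Exercise.**

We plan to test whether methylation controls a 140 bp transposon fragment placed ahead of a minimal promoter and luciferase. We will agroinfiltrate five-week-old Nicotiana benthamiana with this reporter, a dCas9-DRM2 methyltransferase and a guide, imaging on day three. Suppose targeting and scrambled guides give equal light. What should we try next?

**Solution.** Here too, the surroundings can provide the treatment, erasing the contrast with the control. Like the iron or serum, the leaf is a second source: it may methylate the fragment itself, making a responsive element look indifferent. This is unproven, and DRM2 could simply be weak.

Try removal, which can reveal a dependence that addition misses. Target the demethylase TET1 with dCas9, using scrambled guides and dead TET1 as controls. Test guides separately, including a central one. Dimming specific to targeted, active TET1 means methylation supports activity. If bisulfite sequencing suggests the leaf has saturated the reporter, test added methylation in budding yeast, which has none of its own.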